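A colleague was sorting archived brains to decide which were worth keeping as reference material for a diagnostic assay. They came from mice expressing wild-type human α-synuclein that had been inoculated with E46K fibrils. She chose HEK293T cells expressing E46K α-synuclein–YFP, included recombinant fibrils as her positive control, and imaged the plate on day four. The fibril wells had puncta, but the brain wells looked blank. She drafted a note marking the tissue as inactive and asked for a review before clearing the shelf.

The tissue should be kept and retested with full-length E46K,A53T α-synuclein–YFP. A reporter carrying E46K alone can entirely miss E46K fibrils that have passed through a mouse, whether the host expresses wild-type or E46K human protein. One possible reason is that the aggregates grow too slowly to persist in cells that divide daily. The double mutant would preserve the fit through E46K while gaining speed from A53T. That mechanism is unproven and experience is confined to one cell type, so the repeat needs the following checks.

First, she should confirm the inoculum and host for every box. Any multiple system atrophy material needs a wild-type or A53T reporter, because E46K blocks those seeds. The same two reporters suit E46K mice given wild-type fibrils. Anything uncharacterized deserves a panel that includes the matching variant with and without A53T, since the addition will not necessarily help.

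Second, she needs a positive control made from comparable brain with independently confirmed aggregates. Her fibril wells showed only that the cells respond to recombinant material, whose reporter preferences can change in an animal.

Third, she should run the old and new lines for about four days and calculate total aggregate fluorescence divided by cell count. Each line needs its own baseline from control-inoculated brains, and the one with the clearest separation should be used for the archive.

Fourth, she should follow up blank samples with staining for phosphorylated α-synuclein and blots for insoluble total α-synuclein. Finding aggregates would cast doubt on the reporter. Clean staining and a healthy history do not justify disposal, however, because such brains can still seed.

Finally, for each positive she should multiply the injected mass by the fraction of brain in the well and divide by the well volume. If that concentration is far below the limit found by titrating fibrils, leftover inoculum is an unlikely explanation.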